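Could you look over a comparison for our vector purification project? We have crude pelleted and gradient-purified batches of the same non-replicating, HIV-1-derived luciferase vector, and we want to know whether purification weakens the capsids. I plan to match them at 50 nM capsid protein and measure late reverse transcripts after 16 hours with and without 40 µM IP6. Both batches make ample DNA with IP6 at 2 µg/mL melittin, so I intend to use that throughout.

Calibrate melittin separately for the two batches first. A dose that starts synthesis may be too low to make it depend on IP6. Yours lies below the approximate 2.5 µg/mL mark where late products can persist unsupplemented, possibly because residual envelope stabilizes cores. Extra lipid in the crude pellet may also soak up melittin, making its capsids seem tougher than the purified ones.

1. Expose each batch to 1, 2.5, 5, 10 and 20 µg/mL, with and without IP6. Add controls that omit melittin or dNTPs.
2. Plot late copies with IP6 divided by late copies without it against dose. Where the denominator matches the no-dNTP control, record a lower bound.
3. Compare the batches where each ratio has flattened at a high value and supplemented output is still good. Look first around 10 µg/mL.

If more melittin selectively removes the crude batch's unsupplemented signal, its apparent toughness probably reflected incomplete membrane disruption. Support for the low-dose effect is slim and qualitative, so let these curves set your cutoff.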